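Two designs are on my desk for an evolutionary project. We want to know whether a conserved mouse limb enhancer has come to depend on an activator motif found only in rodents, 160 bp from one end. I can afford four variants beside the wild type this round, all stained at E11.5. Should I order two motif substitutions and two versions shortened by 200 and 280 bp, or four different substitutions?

Dependence means being unable to do without something, yet the second design only asks what happens when that thing is present in damaged form. Among tightly coupled parts, the effects of damage may spread. Repeating it in four ways could give four matching failures without ever testing absence.

I might then announce that rodents evolved a new requirement, when I had merely upset the proteins assembled around the motif. That mechanism is only inferred, and may not apply here. But several substitutions really can silence a limb enhancer that works after the same site is cut away.

I'll take the first design. Two substitutions give some protection against creating a new binding site, and the nested cuts ask whether the remainder can work alone. If all four reduce expression, activating input is supported.

If only the substitutions do, next round goes to inverting 50–80 bp around the motif, with and without a substitution. Recovery, with a working unmutated inversion, would argue for local disruption. The cuts could also have removed an activator and its opposing repressor. So before rejecting activation, above all without recovery, I'll mutate neighbouring sites alone and with the substitution, and look for stronger or restored expression.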